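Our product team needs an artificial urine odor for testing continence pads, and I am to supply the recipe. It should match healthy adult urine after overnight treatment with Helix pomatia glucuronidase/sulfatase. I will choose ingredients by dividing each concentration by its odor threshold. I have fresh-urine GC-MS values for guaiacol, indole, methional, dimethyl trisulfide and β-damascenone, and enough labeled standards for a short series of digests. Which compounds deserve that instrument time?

All five do. Carrying over fresh values for compounds without conjugation sites could underdose them ten- to thirtyfold and distort my ranking. I should expect roughly 10 times more methional, 15 times more trisulfide, 30 times more damascenone and 600 times more indole and guaiacol.

After digestion, I'll add each label at fresh concentration × urine volume × that multiplier, with curves spanning 1:5 to 5:1. The multipliers are provisional, so I'll try a few individual urines and retune toward 1:1. Only digest concentrations measured within range will go into the recipe.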